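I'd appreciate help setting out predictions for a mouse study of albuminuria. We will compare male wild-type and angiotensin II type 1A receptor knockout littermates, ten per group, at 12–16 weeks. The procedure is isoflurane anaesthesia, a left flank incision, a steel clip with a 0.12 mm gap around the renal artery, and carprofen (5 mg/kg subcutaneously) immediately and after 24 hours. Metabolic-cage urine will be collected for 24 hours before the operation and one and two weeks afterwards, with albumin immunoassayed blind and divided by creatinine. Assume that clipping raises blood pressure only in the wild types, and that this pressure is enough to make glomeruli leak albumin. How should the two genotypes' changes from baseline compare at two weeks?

Your readout, the albumin-to-creatinine ratio, was established in people with steady creatinine output, and it relies on both substances being diluted together. Your mice should meet those conditions by two weeks. Knockouts tend to produce more dilute urine, but the ratio corrects for that, and each animal supplies its own baseline. Postoperative muscle loss might shift creatinine by roughly 10–20%, too little to mimic substantial albuminuria, and your timed collections let you check daily albumin output directly.

The clip model was likewise developed in animals with an intact renin–angiotensin system, which helps sustain filtration when perfusion falls. Your knockouts have lower pressure and less of that protection, so isoflurane, handling and carprofen could injure their kidneys more. To erase the contrast, however, that injury would have to cause a leak comparable to the hypertensive one nearly two weeks after the last dose. Brief anaesthesia and two standard doses should have mostly transient effects, and a badly underperfused clipped kidney contributes little urine. The pressure-driven leak comes mainly from the untouched right kidney. Shams would measure any residual surgical effect, but I expect it to be small.

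On your assumptions, predict a clear rise in albumin-to-creatinine ratio in wild types at two weeks, with knockouts staying near their own baseline or rising much less. That would show that the response depends on the type 1A receptor, although it would not separate pressure from direct receptor effects on the glomerulus.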